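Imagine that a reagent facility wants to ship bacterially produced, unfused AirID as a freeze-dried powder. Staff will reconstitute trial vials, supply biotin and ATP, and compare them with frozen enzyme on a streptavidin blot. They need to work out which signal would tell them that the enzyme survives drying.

A blot detects biotin attached to protein. Signal therefore requires both catalysis and a recipient that gets labelled. Unfused AirID from E. coli does not detectably label itself, whatever the reason, so live and dead vials would look equally blank. It follows that a recipient must be supplied. Add unbiotinylated AviTag protein, distinguishable by size, with magnesium, biotin and ATP. Labelling above a no-enzyme control then implies surviving catalysis, while proximity labelling still requires a bait fusion and known partner. Keep the vials that label the added protein.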